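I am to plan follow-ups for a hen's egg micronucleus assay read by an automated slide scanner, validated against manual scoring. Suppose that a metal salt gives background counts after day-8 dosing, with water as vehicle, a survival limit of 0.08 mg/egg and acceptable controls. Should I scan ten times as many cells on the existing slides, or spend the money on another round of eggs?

I would ordinarily wonder whether the software overlooks micronuclei, but the validation covers that. What bothers me is that mortality decides where the doses stop. If a living system dies before it can be pushed into responding, more exact measurement may just describe the baseline better. My slides would all come from embryos given 0.08 mg or less. I could count enormous numbers of cells and confidently clear a genotoxic salt.

So I want new eggs, provided that I can get more compound into them. In the manually scored test, negatives with strong day-8 toxicity below 1 mg/egg are retested on day 9. Embryos then bear about twice as much potassium dichromate and ten times as much benzo[a]pyrene, and both are detected. Nobody has established why, and with so few examples I can't promise the same for this salt.

I'll redo range-finding with one day-9 application, reaching past 0.8 mg/egg if it dissolves. I won't dose on three consecutive days, which has no proven advantage. Then I'll run at least three doses up to the new limit, with both controls, and scan day-11 smears from six viable eggs per group.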